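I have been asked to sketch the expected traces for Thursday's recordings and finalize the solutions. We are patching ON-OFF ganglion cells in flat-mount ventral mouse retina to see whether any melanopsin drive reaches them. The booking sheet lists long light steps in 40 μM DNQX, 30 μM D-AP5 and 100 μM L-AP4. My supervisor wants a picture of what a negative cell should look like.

Add 1 μM ACET, and draw the nearly flat line only for that condition. With just the listed drugs, my sketch should show a shallow hyperpolarization lasting the whole step, then recovery and perhaps a burst. Cones drive OFF bipolar cells partly through GluK1 kainate receptors, which this much DNQX probably leaves partly available. Light would withdraw the leftover excitation. ACET blocks those receptors.

I therefore need four reservoirs: control, L-AP4, the three drugs together, and those three plus ACET. In each I will run 15-second steps from 11 to 13.5 log photons/cm²/s, comparing the voltage floor between spikes in the last five seconds with baseline. Offset gets its own inspection. Some cells will stay equally long without ACET to control for wash-in.

My positive sketch will show slow, lingering depolarization at bright intensities despite ACET.

Not every lab finds leakage, and population spiking may hide it, so I will label the dip provisional until I have compared voltage on our rig before and after ACET.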